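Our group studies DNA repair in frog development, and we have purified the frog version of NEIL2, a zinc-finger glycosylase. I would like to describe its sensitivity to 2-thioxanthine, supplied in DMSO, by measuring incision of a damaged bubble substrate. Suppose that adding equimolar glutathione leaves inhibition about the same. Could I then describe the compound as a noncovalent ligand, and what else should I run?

Assume oxidation is still in play. Preparations of 2-thioxanthine irreversibly inhibit human NEIL2 and its bacterial relatives and strip out their zinc. In bacterial Fpg, a disulfide formed in the DMSO stock oxidises the finger, and equimolar thiols barely protect. Those details are established only for Fpg, but make them your working assumption for the frog protein.

Test incision at 0.2 mM compound with and without 1 mM TCEP, a disulfide reductant, added ahead of the enzyme. Include solvent and TCEP-only reactions. Analyse the stock for disulfide by LC-MS and try fresh, reduced compound without DMSO.

For zinc loss, mix 5 µM protein with 100 µM of the indicator PAR, add 10 mM compound or solvent and monitor 500 nm against zinc sulfate standards. Repeat both with 10 mM glutathione, fit A(1 − exp(−kt)) and compare k. Check protein mass too, as TCEP protection alone does not locate the damage.

The likely outcome is a disulfide-containing stock, finger damage and protection by TCEP. In that case, describe your enzyme as sensitive to the disulfide and leave out the noncovalent claim.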